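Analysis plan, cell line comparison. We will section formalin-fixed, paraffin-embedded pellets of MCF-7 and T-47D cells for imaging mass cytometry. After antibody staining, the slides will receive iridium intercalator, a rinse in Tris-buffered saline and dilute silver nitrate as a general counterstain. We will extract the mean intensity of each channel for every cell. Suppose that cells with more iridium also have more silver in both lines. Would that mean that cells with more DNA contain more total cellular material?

We will not interpret that correlation biologically. In paraffin sections of cell pellets, iridium followed by Tris-buffered saline (TBS) and 10 µM silver nitrate gives flakes containing both metals. Per-cell silver and iridium intensities also correlate, probably because of those flakes.

For any slide that receives both stains, we will overlay the two images and look for shared deposits. Neither a visible silver outline nor agreement between iridium and histone H3 will count as a pass, since both occur when flakes are present. Antibody patterns on such slides remain usable, and iridium still carries nuclear information, although the flakes appear in that channel.

Restoring silver to the main experiment would require flake-free staining in our own controls on adjacent sections: iridium alone, silver alone after TBS, both with TBS between, and both with thorough water washes between.

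The plan is therefore amended to omit silver. We will scale each well-stained cytoplasmic and membrane channel from its 0.5th–99.5th percentile range to 0–1, average them, and segment cells using that composite with iridium.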